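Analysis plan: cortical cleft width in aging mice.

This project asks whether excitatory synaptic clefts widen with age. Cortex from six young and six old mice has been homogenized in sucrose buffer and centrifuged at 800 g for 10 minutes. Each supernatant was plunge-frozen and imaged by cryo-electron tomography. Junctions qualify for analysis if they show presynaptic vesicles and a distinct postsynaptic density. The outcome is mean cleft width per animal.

Classification will precede measurement. An analyst blinded to age will trace each postsynaptic membrane in three dimensions and score it as a sealed compartment, an open patch or uncertain. Open patches can sit nearly 10 nm farther from the terminal even with a preserved density, whereas sealed compartments tend to keep approximately intact spacing.

Classes will not be pooled. With an open fraction f, the pooled mean is provisionally 32 + 8f nm. If older tissue tore more readily and f rose from one quarter to three quarters, pooling would create a false age effect of about 4 nm.

The primary test will compare per-animal means of sealed junctions between ages. We will also report the other classes, the open fraction and the open-minus-sealed difference for every mouse. That difference will show whether the expected widening, which rests on limited rat evidence, applies here.

Sealed widths will be described as native only if they match intact cortical synapses measured with the same landmarks. An age effect that disappears within classes will be attributed to sample composition.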